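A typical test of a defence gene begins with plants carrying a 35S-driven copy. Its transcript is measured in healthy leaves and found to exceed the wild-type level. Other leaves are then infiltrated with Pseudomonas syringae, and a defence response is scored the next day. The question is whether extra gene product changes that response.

Let N be native transcript and T transgenic transcript. Assuming equal N across genotypes, the advantage is (N + T)/N, or 1 + T/N. Infection can raise N, pushing this towards one. Meanwhile, T may fall, persist or rise within a day. Labs disagree for unknown reasons, so test your construct.

Because both terms can move, healthy leaves may overstate or understate the advantage. Therefore, sample infiltrated leaves whenever you score the response, and divide the infected transgenic level by the infected wild-type level, for both total transcript and total protein.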